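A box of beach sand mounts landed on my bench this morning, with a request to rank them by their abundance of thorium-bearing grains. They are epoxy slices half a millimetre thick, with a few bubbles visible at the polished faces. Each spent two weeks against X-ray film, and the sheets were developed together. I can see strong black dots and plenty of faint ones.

Do the bubbles matter? They would if these slices had sat in a gas detector under high voltage, where trapped air can generate counts that grow for hours and then level out. That is when each spot needs its time history examined. These exposures were made on film, with no electric field to drive the effect, so I have no such reason to distrust the faint dots. I will count dots above the film's background, match them to grains as I normally do, and rank the mounts by dots per area of sand.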